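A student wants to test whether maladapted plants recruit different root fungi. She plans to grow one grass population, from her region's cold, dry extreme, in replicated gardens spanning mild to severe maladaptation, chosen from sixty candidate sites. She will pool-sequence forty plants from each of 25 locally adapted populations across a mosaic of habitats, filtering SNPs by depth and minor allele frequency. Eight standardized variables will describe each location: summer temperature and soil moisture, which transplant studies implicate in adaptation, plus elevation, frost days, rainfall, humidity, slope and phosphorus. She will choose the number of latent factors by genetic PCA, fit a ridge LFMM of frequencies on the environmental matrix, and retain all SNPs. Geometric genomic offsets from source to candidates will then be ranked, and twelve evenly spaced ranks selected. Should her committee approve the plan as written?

Everything downstream depends on the gardens really spanning mild to severe maladaptation, so I am looking at how the ranking gets made. Forty plants per pool, with depth filtering, should give usable frequencies. Population structure could mimic adaptation, but a habitat mosaic helps separate ancestry from environment, and latent factors address some of the remainder. A source at the cold, dry extreme provides a long gradient, although it means fungal differences will need interpreting alongside site climate.

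The offset itself worries me more. It is a squared environmental distance, weighted by the covariance of estimated SNP effects. Ideally, variables irrelevant to adaptation receive no weight. Here, though, eight predictors and several latent factors are being fitted to only 25 populations. Drift and sampling give every SNP some estimated effect on every variable. Because those effects are squared, their errors do not cancel across SNPs, and retaining the mostly neutral genome lets that noise rival or swamp the adaptive signal.

Elevation, frost and temperature probably covary, as do rainfall, humidity and soil moisture, making contrasts among them especially poorly estimated. The ridge penalty can temper this, but it cannot identify which variables affect fitness. A site with unusual slope or humidity could therefore rank as severe despite matching the source in temperature and moisture. The extreme source may preserve some broad ordering, but six uncertain predictors leave ample room for reshuffling. Sequence quality and the PCA could look excellent, and the twelve ranks would be evenly spaced regardless. She could then find no fungal trend simply because the gradient was scrambled.

I would ask for one change before approval: fit the model and calculate offsets using only summer temperature and soil moisture, the variables with transplant support, and select gardens from that ranking. This might omit a weaker selective factor, but I am fairly confident that the greater risk with 25 populations is letting noise in six additional variables decide where she plants.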